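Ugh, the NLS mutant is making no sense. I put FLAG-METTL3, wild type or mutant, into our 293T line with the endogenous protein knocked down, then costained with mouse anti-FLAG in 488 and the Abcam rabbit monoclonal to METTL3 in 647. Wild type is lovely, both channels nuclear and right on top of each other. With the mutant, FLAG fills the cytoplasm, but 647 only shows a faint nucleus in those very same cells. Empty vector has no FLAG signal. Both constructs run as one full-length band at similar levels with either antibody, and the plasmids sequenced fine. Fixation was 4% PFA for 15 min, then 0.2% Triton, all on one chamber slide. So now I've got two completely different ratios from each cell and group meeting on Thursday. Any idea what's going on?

My best bet is that the rabbit antibody can't see the cytoplasmic mutant in fixed cells, and the faint nucleus is residual endogenous METTL3. Check whether it's ab195352, which detects both pools on blots but largely misses cytoplasmic METTL3 in immunofluorescence. FLAG is probably right, since your blots argue against a cleaved tag or a destroyed epitope.

First, compare nuclear 647 in mutant and empty vector cells in your existing images. If they match, the mutant is adding essentially nothing to that signal. Then repeat the costain with Proteintech 15073-1-AP, which stains both pools and should follow FLAG. Possible reasons for the missing signal are:

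1. The epitope is masked by folding, a cytoplasmic partner or crosslinking, all of which a denaturing blot bypasses. Masking is unproven and changing fixation may not help, but you could try methanol for 10 minutes at -20°C, or follow PFA with 10 mM citrate, pH 6, for 10 minutes at 95°C on coverslips. Cytoplasmic 647 appearing would support masking.

2. The mutation weakens binding enough to spoil staining but not blotting. Ask Abcam whether the epitope lies near the NLS, and use an antibody against a distant region.

3. The signal is spread too thinly for your 647 settings. Try a longer exposure against empty vector, although bright FLAG makes this less likely.

If staining stays ambiguous, fractionate and blot with both antibodies.

For Thursday, present the FLAG ratios for both constructs, with the 647 images and blots as a likely antibody blind spot. Don't use the 647 ratios to score localization.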